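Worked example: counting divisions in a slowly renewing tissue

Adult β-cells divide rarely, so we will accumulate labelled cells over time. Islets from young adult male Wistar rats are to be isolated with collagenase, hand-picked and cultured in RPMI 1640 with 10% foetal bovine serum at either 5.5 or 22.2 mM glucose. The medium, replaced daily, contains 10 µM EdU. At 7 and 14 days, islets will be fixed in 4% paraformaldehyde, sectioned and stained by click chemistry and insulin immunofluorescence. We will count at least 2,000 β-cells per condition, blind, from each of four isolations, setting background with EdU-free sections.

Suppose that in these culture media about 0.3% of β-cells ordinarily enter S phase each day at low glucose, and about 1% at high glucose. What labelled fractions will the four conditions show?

What we count is insulin-positive cells that incorporated EdU and are still present at fixation. Let's first assume the label is harmless. Accumulating S-phase entries gives about 2% and 4% at low glucose on days 7 and 14, and 7% and 13% at high glucose. Each completed division makes two labelled daughters, raising these to roughly 4%, 8%, 13% and 25%.

Could we get signal without replication? Repair synthesis is usually far fainter than S-phase labelling, and insulin staining excludes most dividing stromal cells, so neither should add much.

Losing signal is the larger concern. EdU-substituted DNA provokes a damage response, and sustained exposure at 10 µM can cause arrest and death. Slow turnover offers some protection, since cells that have not entered S phase incorporate almost nothing and labelled cells rarely attempt a second round. But the cells we want to count are substituted throughout an entire S phase and must then survive for up to two weeks. Failed mitosis alone could halve our count, and losing a tenth of labelled cells daily would nearly halve it again by day 14. Effects on that scale are plausible. The islets would still look healthy, and EdU-free background sections would reveal nothing. Without toxicity, labelling should nearly double in the second week, whereas with loss it will flatten.

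We should expect fractions below the harmless-label prediction, with high glucose still ahead. Very rough estimates are 1–2% and 2–3% at low glucose, and 4–7% and 5–10% at high glucose, although the size of the shortfall needs measuring. To obtain division rates, we should give 24-hour pulses to previously unlabelled islets at each time point. Comparing Ki67, γH2AX and TUNEL in parallel cultures with and without continuous EdU will show how much the label distorts the count.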